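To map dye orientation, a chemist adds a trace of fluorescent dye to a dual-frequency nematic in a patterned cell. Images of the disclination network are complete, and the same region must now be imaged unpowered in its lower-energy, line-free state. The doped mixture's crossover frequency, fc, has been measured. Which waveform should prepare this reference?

The orientation-dependent electric energy density is −½ε₀Δε(n·E)², for director n and field E. Below fc, the anisotropy Δε is positive, favoring vertical alignment. However, both textures can align in the bulk while remaining separated by a barrier, so the network may reappear afterward.

Erasure therefore needs line disruption, which fluctuations near fc supply. Their cause remains unsettled.

Accordingly, sweep from roughly 3fc to fc/2 over tens of seconds, trying 8 Vrms. Hold there until mostly vertical and line-free, then switch off. Confirm over repeated cycles that no grid returns.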